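Dear student,

A platelet on coated glass can lose about half its pulling force and keep its outline. Mild inhibition of the motor protein myosin does this, probably because very little motor activity suffices to arrange the cell's skeleton. Anyone judging by shape would call the motor unharmed.

More generally, two outputs of one enzyme can make very different demands on it. That brings me to your plan.

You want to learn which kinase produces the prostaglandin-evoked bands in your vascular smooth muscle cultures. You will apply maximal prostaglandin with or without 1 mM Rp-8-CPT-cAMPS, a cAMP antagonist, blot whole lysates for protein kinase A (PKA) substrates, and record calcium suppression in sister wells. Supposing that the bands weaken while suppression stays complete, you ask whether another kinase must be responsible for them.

That argument lets one fully stimulated output vouch for the whole enzyme, although an undemanding output can survive on a remnant. Calcium suppression is your platelet outline, probably maintained by a small, saturated pool of PKA. The blot, which sums many pools, is closer to the force measurement. You would wrongly declare PKA uninhibited and go hunting for an off-target effect.

Your supposed result is just what inhibiting PKA with this antagonist gives in these cells, because reserve in the function implies none in the blot. Expect the antagonist to abolish bands evoked by 8-Br-cAMP and partly reduce those evoked by prostaglandin, with maximal suppression untouched. Include that analog at a dose giving similar phosphorylation, and run full calcium concentration curves, looking for a shift of about threefold. To test the kinase's identity, use the inhibitor peptide PKI with an inactive control, verifying delivery by blot because the permeant form can fail.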